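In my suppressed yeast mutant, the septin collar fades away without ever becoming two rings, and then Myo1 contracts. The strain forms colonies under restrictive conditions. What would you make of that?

My best bet is that your cells clear the septin collar by disassembling it, and that this is enough to let Myo1 constrict. Splitting normally moves septins out of the way of the actomyosin ring, but the two resulting rings are largely dispensable for division.

The fading may have nothing to do with your suppressor, though. I'd consider these causes:

- The background may lack functional Bud4, which stabilizes the double ring. Standard W303 carries a bud4 frameshift, so check your strain's origin and sequence the locus. Supplying BUD4 on a centromeric plasmid should restore double rings in the wild type.
- The suppressor may destabilize septins, even with intact Bud4, substituting for the splitting that the mutant cannot trigger. Look at the suppressor alone for the same fading.
- The tag or imaging may be hiding faint rings. If neighboring collars stay bright, bleaching is unlikely, but try a different tagged septin and z-stacks every one to two minutes.

The quickest way to separate these is to film the matched wild type, unsuppressed mutant and suppressed mutant together under restrictive conditions, scoring about fifty divisions or arrests each. If wild-type collars also fade, suspect the background or tag. If they split cleanly, the fading belongs to your mutation or suppressor. A collar that persists around stalled Myo1 in the unsuppressed mutant would support septin clearance as the rescued step.

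Colonies and constriction don't establish that most divisions finish, so keep filming through separation and rebudding, and check by flow that the same strain regains a 1C peak after a G1 release. If chains form, digest fixed cells with Zymolyase: those that fall apart completed cytokinesis, while those that remain joined probably did not.

If the strain is W303, compare growth, movies and flow with both the frameshift and repaired BUD4 before claiming a bypass. When mitotic exit signaling is weak, a suppressor can sometimes restore septin clearance and colonies with either allele, but timely division only with the frameshift.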